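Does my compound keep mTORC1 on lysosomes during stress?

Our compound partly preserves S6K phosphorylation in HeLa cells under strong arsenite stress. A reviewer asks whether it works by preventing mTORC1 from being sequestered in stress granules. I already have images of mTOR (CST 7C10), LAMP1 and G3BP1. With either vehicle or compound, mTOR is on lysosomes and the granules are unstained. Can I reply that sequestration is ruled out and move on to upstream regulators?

Stain sister coverslips with an antibody that can see mTOR in granules, such as Santa Cruz sc-1549-R, before you reply. Antibodies to mTOR differ in the population they reveal, and 7C10 shows the lysosomal one. You could get your present images whether the compound blocked sequestration completely or had no effect on it.

1. Set up vehicle and compound, each with and without arsenite. Include 0.5 mM for an hour in serum-starved cells as a reference, and use paraformaldehyde and Triton.
2. For every condition, give one coverslip 7C10 plus LAMP1 and another sc-1549-R plus G3BP1. Both mTOR antibodies are rabbit, hence the separate coverslips. Keep both stains, since the granule antibody alone could suggest that lysosomes have emptied. If it is unavailable, test antibodies against other epitopes on stressed cells.
3. Stain another pair for Raptor. Arsenite moves Raptor from lysosomes into granules while 7C10 signal stays behind, so your lysosomal staining does not establish that mTORC1 remains there.
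4. Include both compartment markers where hosts permit. In the reference condition, most cells should have lysosomes clustered by the nucleus, with granules outside the cluster. Assign foci by marker.
5. Divide mean signal in each mask by that in nearby cytoplasm. Compare compound with vehicle within each antibody, and never combine the two into a percentage sequestered.
6. Knock down mTOR to validate both antibodies. RagA/RagB depletion should also disperse the lysosomal signal. Neither control can uncover a pool that an antibody misses.

The case for selectivity is qualitative and cross-reactivity has not been fully excluded, so the granule knockdown control matters. If granules show Raptor without mTOR, question the antibody first.

If the compound lowers granule enrichment of both mTOR and Raptor, the reviewer's mechanism remains a candidate. If both are clearly enriched and unchanged, you have evidence against it.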